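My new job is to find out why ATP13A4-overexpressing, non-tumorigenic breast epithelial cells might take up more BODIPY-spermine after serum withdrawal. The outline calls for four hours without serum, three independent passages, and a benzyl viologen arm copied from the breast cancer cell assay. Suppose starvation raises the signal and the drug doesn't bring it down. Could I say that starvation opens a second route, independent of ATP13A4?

To claim a second route, I need to know that I've shut the first. All I have is a compound that shuts it in other cells. If its real target is some earlier stage of entry, particular to those cells, then having the same transporter in mine guarantees nothing.

In fact, benzyl viologen doesn't detectably reduce uptake in these overexpressers even when they're fed, though it inhibits native uptake in the cancer line. An upstream target is only the suggested reason. Either way, extra traffic through ATP13A4 could look drug-resistant, and I'd go hunting for a pathway that needn't exist.

So I'll rebuild that arm with MGBG, the spermidine analog that competes for uptake and does reduce the ATP13A4-driven signal. It goes on at 10 µM for just the last 30 minutes before labeling, followed by 1 µM probe for two hours. I'll run parental and catalytically dead D486N cells alongside, fed and starved. An independent route should raise the mutant's signal too, whereas an effect through ATP13A4 should widen the gap between wild type and mutant. I don't know how starved cells will take MGBG, so I'll check their viability and measure how much of that gap it removes in each condition.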